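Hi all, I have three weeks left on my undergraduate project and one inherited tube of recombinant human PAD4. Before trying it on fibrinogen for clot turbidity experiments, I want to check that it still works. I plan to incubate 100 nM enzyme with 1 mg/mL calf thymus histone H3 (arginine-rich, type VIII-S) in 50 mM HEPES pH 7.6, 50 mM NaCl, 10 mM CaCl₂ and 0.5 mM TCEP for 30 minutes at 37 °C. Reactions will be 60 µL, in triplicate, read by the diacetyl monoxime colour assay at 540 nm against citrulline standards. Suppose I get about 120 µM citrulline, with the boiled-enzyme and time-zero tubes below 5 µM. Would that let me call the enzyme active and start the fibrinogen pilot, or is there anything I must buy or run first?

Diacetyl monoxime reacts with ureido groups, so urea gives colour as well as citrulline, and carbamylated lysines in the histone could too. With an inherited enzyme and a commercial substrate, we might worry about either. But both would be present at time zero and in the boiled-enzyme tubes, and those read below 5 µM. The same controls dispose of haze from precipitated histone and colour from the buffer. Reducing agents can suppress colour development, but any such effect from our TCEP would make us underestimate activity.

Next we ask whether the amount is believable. Our 100 nM enzyme would need 1,200 turnovers in half an hour, about 0.7 per second, which is well within PAD4's reach.

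The substrate is the one ingredient we have taken on trust, so we should consider how a wrong label could mislead us. A poor substrate could make good enzyme look dead. It could not make dead enzyme produce 120 µM citrulline while the same powder gives almost none in the controls. Its identity would therefore matter for a negative result, or for a claim about H3 itself, and we have neither.

As it happens, type VIII-S can contain mainly H4 and H2 variants and only a little H3. We know that only because such preparations have been analysed, and nothing in this assay would reveal it. Mass spectrometry could tell us about our lot, but citrulline made on any of those histones demonstrates activity equally well. We can simply write "mixed core histones, 1 mg/mL" in the methods.

With that result we can confidently call the enzyme active and start on fibrinogen, with nothing to buy or run first. The rate there may differ, which the pilot can explore. We should compare against fibrinogen incubated with boiled enzyme in the same buffer, so that effects of calcium or TCEP do not pass for citrullination.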